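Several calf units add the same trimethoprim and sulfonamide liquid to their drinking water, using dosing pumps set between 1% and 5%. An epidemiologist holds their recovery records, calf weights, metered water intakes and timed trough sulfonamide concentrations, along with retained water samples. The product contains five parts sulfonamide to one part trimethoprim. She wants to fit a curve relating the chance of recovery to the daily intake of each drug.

Assay the retained trough samples for trimethoprim before fitting anything. The reason follows from how the drugs reach the calves.

A pump adding a fraction f of stock at nominal concentration S should produce fS. Let r be the share of an ingredient that actually arrives. Its trough concentration is then

C = r × f × S.

Dividing the expression for trimethoprim (T) by that for the sulfonamide (U) cancels f:

C(T)/C(U) = (1/5) × r(T)/r(U).

The labelled ratio therefore holds only if the two shares are equal. Yet poorly soluble trimethoprim can have r near 0.05 while the sulfonamide's is near 1, even from freshly mixed, uniform-looking stock. That magnitude is thinly documented and may vary with stock strength, so no single correction will serve these farms. Each C must be measured.

An interval with water intake W, in L/kg, contributes C × W, giving

daily dose (mg/kg) = Σ(C × W).

Fit the curve to these separately measured doses. Leave unassayed ones as not determined, and check plasma before attributing recovery to both drugs.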